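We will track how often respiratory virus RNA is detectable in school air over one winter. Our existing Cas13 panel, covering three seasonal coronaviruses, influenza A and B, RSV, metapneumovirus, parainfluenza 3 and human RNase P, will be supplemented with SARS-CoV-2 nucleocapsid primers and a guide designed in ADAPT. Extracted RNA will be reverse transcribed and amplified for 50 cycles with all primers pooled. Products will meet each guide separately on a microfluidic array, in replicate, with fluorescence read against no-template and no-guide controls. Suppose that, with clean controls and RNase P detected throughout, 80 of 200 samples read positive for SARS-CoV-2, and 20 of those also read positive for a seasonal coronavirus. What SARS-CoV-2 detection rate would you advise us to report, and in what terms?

Let's put the counts side by side. We have 80 positives in 200 samples, of which 60 have no seasonal coronavirus signal and 20 have both.

Could the new assay be recognising seasonal coronaviruses? A false signal needs both amplification and a close match to a guide of roughly 28 bases. Pooling could supply the amplification, but these nucleocapsid sequences are highly divergent, ADAPT designs for specificity, and each guide is read separately. Even if all 20 double positives were false, we would still have 30%. More plausibly, air from dozens of children contains several viruses. A seasonal coronavirus prevalence of 25% would give exactly 20 overlaps by chance. Primer artefacts producing signal on their own should also appear in our no-template controls.

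What about saturation? At ideal doubling, one copy becomes roughly a trillion in 40 cycles, so by 50 the reagents will usually be limiting. Brightness therefore says little about starting quantity, and an abundant target could mask a scarce one. That sensitivity also makes carryover possible, but contamination explaining much of a 40% rate would be unlikely to spare every blank.

We should report that SARS-CoV-2 RNA was detected in 40% of air samples (80/200), with a 95% interval of roughly 33–47%, wider if repeated sampling of rooms is correlated. We should retain the 20 as co-detections, representing 10% of all samples. This is a frequency of RNA detection, which does not measure infectious virus or the proportion of pupils infected.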